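Whatever shares a detection channel with the target gets counted as the target. I have two examples from this week's reading.

People who crosslink silk with tissue matrix watch for increasing fluorescence. Adding peroxidase and peroxide makes the matrix itself glow less, possibly from oxidative damage, so their curves understate the reaction. Subtracting the starting value doesn't help, because the loss comes later.

People who tag leaf proteins green can see a convincing outline around chloroplasts that is really the organelles' native fluorescence. They need untagged cells, and a lifetime or spectrum, to establish who owns the light. Neither group can trust the raw total.

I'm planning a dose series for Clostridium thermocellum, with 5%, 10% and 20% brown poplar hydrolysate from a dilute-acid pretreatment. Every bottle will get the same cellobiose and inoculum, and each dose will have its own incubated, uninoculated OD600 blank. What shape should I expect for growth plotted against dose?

My total combines cells and coloured solutes. The solutes are my matrix, and inoculation is my reagent addition. Unlike untagged leaf cells, a target-free control won't serve, because the target itself can alter the background. The highest dose offers the most colour to lose and probably the least growth, so inhibition may look steeper than it is.

I know that this organism can lighten poplar hydrolysate enough to produce negative ODs, so a zero at 20% needn't mean that growth has stopped. I'll plot the rise in whole-culture OD minus supernatant OD, spinning each bottle's own sample at inoculation and every later reading. Both fractions get read promptly against water at one dilution. Any dose that still looks flat gets a washed-pellet protein assay.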